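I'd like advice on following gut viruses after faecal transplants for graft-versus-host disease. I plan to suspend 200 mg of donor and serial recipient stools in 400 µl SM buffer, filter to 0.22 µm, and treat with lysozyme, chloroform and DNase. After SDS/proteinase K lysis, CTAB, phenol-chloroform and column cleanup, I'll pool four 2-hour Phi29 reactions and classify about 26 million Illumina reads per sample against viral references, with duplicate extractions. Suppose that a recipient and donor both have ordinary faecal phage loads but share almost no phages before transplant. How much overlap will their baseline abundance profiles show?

Phi29 amplifies almost any DNA, so stray viral sequences from shared reagents could appear in both samples. To create substantial overlap, though, they would have to compete with the stool template. An ordinary load is roughly a billion or more phage particles per gram, so 200 mg holds at least a few hundred million, or on the order of 10 ng of DNA. Even with heavy purification losses, you should retain hundreds of picograms to nanograms, against reagent traces that are typically femtograms to around a picogram. Contaminants should therefore account for only a small fraction of the reads. They become a serious competitor in nearly virus-free samples, and neither of yours is one.

Phi29 will also favour small circular single-stranded genomes such as those of Microviridae, so both people may show the same broad families while carrying different phages within them.

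At the level of individual phages, their baseline profiles will show very little overlap, with different dominant members, and duplicate extractions will resemble each other far more than donor resembles recipient.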